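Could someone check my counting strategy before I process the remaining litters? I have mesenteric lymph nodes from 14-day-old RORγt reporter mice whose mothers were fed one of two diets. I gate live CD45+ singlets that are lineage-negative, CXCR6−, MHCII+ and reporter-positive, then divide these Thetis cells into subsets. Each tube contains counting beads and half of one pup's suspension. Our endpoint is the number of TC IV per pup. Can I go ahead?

Counts like yours arise from two successive selections: a cell must first be bright enough to pass the RORγt reporter gate, and only then is it assigned to a subset. The result therefore depends on how much RORγt that subset expresses.

This causes trouble for TC I, which express the least. In mesenteric nodes at this age, requiring the reporter loses up to about half of them, so total TC I are counted as lineage-negative, CXCR6−, MHCII-high, NCAM1+ cells whatever their reporter signal.

Your endpoint is TC IV, however. These cells express more RORγt, and the conventional gate is appropriate for them, so go ahead as planned.

Set the reporter threshold with a reporter-free mouse, and apply the same subset boundaries to both diet groups. For each pup, multiply the TC IV events by the ratio of beads added to beads acquired, then divide by 0.5 because you stained half of the suspension. Those are the numbers to compare between diets.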